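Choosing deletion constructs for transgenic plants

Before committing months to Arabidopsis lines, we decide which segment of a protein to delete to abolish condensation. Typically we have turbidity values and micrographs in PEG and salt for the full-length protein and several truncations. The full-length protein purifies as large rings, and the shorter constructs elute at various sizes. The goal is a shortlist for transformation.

1. Compare constructs as free subunits. Rings can aggregate under crowding despite having subunits able to condense, so an untreated panel may mostly rank assembly.

2. Titrate each construct with urea, monitoring light scattering and circular dichroism. Adopt the lowest shared level that dissociates them with cores intact, because urea also discourages droplets. Try around 3 M, a value supported by just one protein. Without such a window, or where assembly drives condensation, use another approach.

3. Add urea first and keep it present, or rings may re-form. To finish at 3 M, mix protein in 4 M urea equally with buffered 2 M urea, 200 mM NaCl and 20% PEG 8000.

4. Score matched protein concentrations under the microscope, since cloudiness cannot separate droplets from precipitate.

5. Confirm without urea in an assembly-defective background. Droplets from the full-length mutant indicate that denaturation is unnecessary.

6. Shortlist deletions that lose droplets where the disassembled full-length protein makes them. Their behavior in plants still needs its own test.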